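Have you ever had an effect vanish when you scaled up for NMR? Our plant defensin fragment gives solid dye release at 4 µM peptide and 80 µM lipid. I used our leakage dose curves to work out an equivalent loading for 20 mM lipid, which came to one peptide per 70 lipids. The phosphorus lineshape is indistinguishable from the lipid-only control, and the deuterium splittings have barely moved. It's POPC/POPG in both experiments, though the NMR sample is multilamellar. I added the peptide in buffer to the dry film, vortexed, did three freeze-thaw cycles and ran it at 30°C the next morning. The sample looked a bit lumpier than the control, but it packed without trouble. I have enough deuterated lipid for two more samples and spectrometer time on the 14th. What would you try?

Both results could be right. A few transient defects can empty a vesicle, whereas NMR averages over all the lipids, so 1:70 may show very little. Your conversion is sensible if it represents bound peptide, since nearly all should bind at 20 mM lipid. The lumps raise a second possibility, that peptide is trapped in aggregates and most bilayers have seen little.

1. Start with the existing sample. Assay the supernatant for peptide to confirm binding, then resuspend, give it ten more freeze-thaw cycles and rerun it. If an effect appears, mixing was the problem.

2. Make one new sample at about 1:20. Codissolve peptide and lipid in chloroform/methanol, dry thoroughly, hydrate with your leakage buffer and freeze-thaw. Rehearse with unlabelled lipid before the 14th. If the peptide dislikes solvent, add it to dilute extruded vesicles, freeze-thaw and pellet them.

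3. Hold the last portion until you've seen that spectrum. If 1:20 shows changes, prepare 1:70 the same way to test whether they occur at the loading that causes leakage. If it doesn't, save the lipid and try phosphorus MAS on unlabelled samples, where PC and PG shifts can reveal surface binding.

Compare dePaked order profiles at matched temperature and hydration, since small changes are easily missed. If bound, well-mixed peptide still changes nothing, that supports local or transient defects and is worth reporting.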